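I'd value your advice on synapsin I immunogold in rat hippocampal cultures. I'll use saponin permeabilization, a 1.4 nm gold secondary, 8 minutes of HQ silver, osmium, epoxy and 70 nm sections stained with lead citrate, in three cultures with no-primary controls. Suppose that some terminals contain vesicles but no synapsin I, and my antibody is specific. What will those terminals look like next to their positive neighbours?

The wrong answer to consider is a terminal that contains synapsin I but looks empty, because your no-primary controls would be clean whether or not that happened. Working backwards, either the silver was lost or the reagents never reached the antigen.

Osmium can oxidise silver and shrink or remove the particles. To invent a negative class, though, it would have to strip one terminal while sparing its neighbour a micrometre away. Such losses usually affect whole regions or samples, so they would appear as generally weak labelling. Mild, brief osmication, around 0.2% for 30 minutes, keeps the risk small.

Uneven penetration could act more locally, but thin cultures, saponin and a 1.4 nm probe are a favourable combination. Provided saponin stays in the antibody solutions, access should mainly be a concern within thick bundles or beneath cell bodies. Comparing terminals at the same depth largely deals with it.

A 70 nm section could also miss the label by chance. Synapsin I is abundant, however, so if a typical cluster carries a few tens of particles, a similarly sized cluster with none is very unlikely to be a sampling accident. Grazing profiles containing only a handful of vesicles are the ones to leave unscored or follow through adjacent sections.

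You should see recognisable terminals with clusters of clear vesicles about 40 nm across, often facing a cleft and postsynaptic density, but with no silver beyond the occasional background grain. Their positive neighbours will have many dense, somewhat irregular particles over the vesicle cluster, typically sparser right at the active zone. Osmium and lead show the membranes independently of the antibody, so the negative terminals will remain plainly visible. Their clusters might be smaller or looser, but other synapsins can maintain clustering, so the dependable difference will be the missing particles.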